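A close exponential fit to pollutant uptake by plastic seems to vouch for its rate constant. Yet uptake often begins with a burst, and a curve forced through zero accommodates this by inflating the rate. Because bursts differ, two materials can swap ranks.

A tidy map of spatial memory can mislead too. People recall dots as displaced toward favoured parts of an image, but a model allowed only four such places returns four, blending neighbours into misplaced points. Both analyses dictate a structure, and their estimates bend around it.

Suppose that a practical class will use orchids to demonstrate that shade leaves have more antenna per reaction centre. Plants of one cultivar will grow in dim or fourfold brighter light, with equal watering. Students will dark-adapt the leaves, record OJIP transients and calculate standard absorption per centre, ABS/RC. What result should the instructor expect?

Here the dictated structure is a set of isolated photosystems. If closed centres hand excitation to open ones, the early rise flattens. Like the burst, this has no term of its own, although it lowers the estimate instead of raising it. Sparse evidence suggests that shaded orchids are better connected, so the class may wrongly find their antennae smaller.

Have students estimate every trace's curvature C from readings at 50, 100 and 300 µs, 2 ms (FJ) and the maximum:

VJ = (FJ−F50)/(Fm−F50)

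W = (F100−F50)/(FJ−F50)

WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)

C = (WE−W)/[VJ×W×(1−WE)]

Each flux per centre is then multiplied by 1 + C. Imagine a shade leaf with ABS/RC of 1.8 and C of 0.5, and a bright-grown leaf with 2.0 and 0.2. Correction gives 2.7 and 2.4, reversing the order. Since attributing curvature to connectivity remains debated, students should test both versions and ask which agrees with chlorophyll content and CO₂ gain per absorbed photon.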